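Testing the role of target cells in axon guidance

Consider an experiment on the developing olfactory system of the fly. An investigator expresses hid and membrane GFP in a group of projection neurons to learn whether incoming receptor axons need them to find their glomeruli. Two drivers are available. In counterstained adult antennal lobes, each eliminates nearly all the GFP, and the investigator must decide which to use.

The decision requires pupal measurements, because axons respond to what is present when they arrive. Although apoptosis can begin within hours, building up Hid, killing a population and clearing its fragments can take days. About half the membrane signal may remain some 50 hours after a driver activates. Two drivers with the same adult outcome can therefore offer growing axons very different surroundings.

Fix ablated and control animals early, midway and late in targeting, including a driver that activates at least a day and a half beforehand. Divide mean GFP by mean counterstain in the same region and depth of each brain to obtain R. Then calculate, separately for each age:

Loss = 1 − mean R(ablated) / mean R(control).

Prefer the driver with the greatest loss during targeting, provided the surrounding tissue still develops properly. If earlier removal produces more guidance errors, lingering cells probably masked the effect.

The timing given here comes from limited evidence in one visual cell type, and olfactory neurons may disappear faster. The pupal series will show whether they do.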